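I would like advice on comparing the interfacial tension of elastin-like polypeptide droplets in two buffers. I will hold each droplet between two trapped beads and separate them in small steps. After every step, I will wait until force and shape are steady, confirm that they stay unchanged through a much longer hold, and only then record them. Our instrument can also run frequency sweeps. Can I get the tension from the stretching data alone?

Use the steady forces and shapes, and analyze them in the ordinary way. You would need more rheology if you were choosing the waiting time from the G′/G″ crossover. In some reconstituted condensates, that estimate falls nearer the faster of two relaxation times, because the fast viscosity is above roughly a quarter of the slow viscosity. Leftover stress could then be counted as tension. You will watch the force settle at every step, however, so no estimated relaxation time enters your result.

Calibrate both traps in each buffer and establish their zero-force positions. At each plateau, record the pulling force F, the droplet's equatorial radius R, and the radius of curvature Rₘ of its side profile at the equator. Balancing surface force against Laplace pressure for a convex droplet gives F = πγR(1 − R/Rₘ).

Plot F against πR(1 − R/Rₘ) and take the slope as the tension γ. Spend your remaining instrument time on more droplets, and compare the buffers using the mean slopes and their confidence intervals.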